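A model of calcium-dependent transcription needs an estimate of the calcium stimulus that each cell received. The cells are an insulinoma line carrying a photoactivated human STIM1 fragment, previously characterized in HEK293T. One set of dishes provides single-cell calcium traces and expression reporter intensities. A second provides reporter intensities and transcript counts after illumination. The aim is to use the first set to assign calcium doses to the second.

Let x be reporter intensity and R = (F − F0)/F0 be the response near 100 seconds, with F0 measured before stimulation. The tempting calibration is R = ax/(K + x), which can only rise and level off.

However, the fragment conducts no calcium itself. It opens Orai, so R = g(x, c), where c is the available channel. Transfecting the fragment raises x without supplying more c. Surplus fragment might hinder scarce channels, while dark activity might inactivate them or raise F0. These mechanisms are unproven, but each allows g to fall with x. Such a decline is known from just one β-cell line, and nearly uniform HEK293T responses cannot exclude it. A saturating calibration would then misassign doses and distort the transcription model.

It follows that g must be measured. Plot R against x across all expressing cells, nonresponders included, inspect the shape, and test the correlation in both directions. Plot F0 against x as well.

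If R falls, use the empirical curve with its scatter, or repeat both sets with human Orai1 on the fragment's transcript. Then c grows with x, and dose should become largely independent of brightness. Verify this in bright cells.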